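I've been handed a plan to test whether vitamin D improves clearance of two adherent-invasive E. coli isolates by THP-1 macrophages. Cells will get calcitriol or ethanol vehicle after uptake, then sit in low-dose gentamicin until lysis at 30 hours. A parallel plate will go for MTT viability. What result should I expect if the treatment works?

We would be judging the fate of a population solely from those still in place. That is unsafe wherever some can walk away, because the remainder says nothing about how the others went. With tick treatments, counting larvae still on the mouse can miss those that fed successfully and dropped off, so they must be caught underneath.

My bacteria drop into gentamicin. Better killing should give fewer colonies, but so would more live exit, and I'd credit calcitriol with the antibiotic's work. If it improves killing while reducing exit, I might see no change. I have no evidence on how it affects exit, and a normal MTT signal could conceal a minority of cells ejecting bacteria.

I'll catch the leavers, then. At 28 hours I'll wash twice and go antibiotic-free, and at 30 plate each well's full supernatant and its lysate. Improved clearance should show as lower retention relative to baseline without a higher released fraction, which I'll confirm in earlier windows. Each isolate also needs watching under the microscope in this medium, as a flat optical density doesn't exclude division. If either divides within two hours, I'll trim the collection time.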